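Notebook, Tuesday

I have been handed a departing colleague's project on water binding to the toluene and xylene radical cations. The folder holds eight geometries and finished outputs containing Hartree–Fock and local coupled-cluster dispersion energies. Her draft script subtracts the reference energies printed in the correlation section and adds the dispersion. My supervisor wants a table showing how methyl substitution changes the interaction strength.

Those correlation-section energies belong to the quasi-restricted determinant, which HFLD needs only for dispersion. For hydrated aromatic radical cations, unrestricted Hartree–Fock (UHF) generally gives the better reference term, even though it can fail in MP2.

I'll change the script to compute E_UHF(complex) − ΣE_UHF(fragments), with counterpoise correction, and add her existing dispersion values.

I'll also extract ⟨S²⟩ for every cation and complex. Only if I see strong contamination, taking about 0.2 above 0.75 as a loose warning, will I also calculate restricted totals and compare them against DLPNO-CCSD(T).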